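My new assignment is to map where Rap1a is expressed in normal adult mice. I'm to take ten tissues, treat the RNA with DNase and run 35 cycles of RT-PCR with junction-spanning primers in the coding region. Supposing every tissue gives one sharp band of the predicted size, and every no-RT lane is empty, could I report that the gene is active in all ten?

What bothers me is that mobility would be my sole identification. Anything moving at the same rate gets silently added to the thing I'm looking for. I remember that fluorescent contaminants can run with labelled DNA on a gel, so even a clean-looking band exaggerates how much label went in.

What could accompany my product? Mouse Rap1a has two retrocopies, spliced messages written back into the genome, junctions included. Their RNA gives full-sized bands even in true knockouts with a primer in the deleted exon, and no-RT controls can't flag it. I could claim only that Rap1a or a copy is transcribed. Anything more might overstate the parent's range, by an amount I can't predict.

I'll start with a genome search for the intronless sequences and look for an enzyme that cuts only the parental amplicon. Each tissue's product will be run cut and uncut, beside a pure parental digestion control, and I'll credit Rap1a only where fragments appear. Since heteroduplexes can also resist cutting, I'll sequence several clones before assigning any uncut material to a copy.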